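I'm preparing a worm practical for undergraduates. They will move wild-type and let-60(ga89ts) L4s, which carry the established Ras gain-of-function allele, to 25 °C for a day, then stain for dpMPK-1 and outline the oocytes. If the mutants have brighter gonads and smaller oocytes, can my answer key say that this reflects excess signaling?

Reading brighter staining as stronger signaling fails when the stain is your only evidence of what a mutation does. Deleting rskn-1, for instance, brightens the gonad loop but suppresses Ras-driven small oocytes, so an uncharacterized mutant needs crosses into activated Ras and weak mpk-1. Your students, however, will use an allele independently known to activate Ras itself, at the temperature where it does so. Extra dpMPK-1 and small oocytes are its expected effects. Have them image both strains at one exposure, and put excess signaling in the key.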